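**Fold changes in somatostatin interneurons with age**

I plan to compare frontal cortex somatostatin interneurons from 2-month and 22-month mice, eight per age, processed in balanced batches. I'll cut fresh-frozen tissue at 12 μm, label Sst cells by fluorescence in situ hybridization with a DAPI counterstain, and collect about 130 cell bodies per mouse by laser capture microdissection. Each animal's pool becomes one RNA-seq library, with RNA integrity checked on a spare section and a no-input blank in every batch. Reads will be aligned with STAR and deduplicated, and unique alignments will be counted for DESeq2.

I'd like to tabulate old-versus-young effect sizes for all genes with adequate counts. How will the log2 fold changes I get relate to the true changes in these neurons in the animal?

Laser capture collects everything within the outline you draw, through the full depth of the section. An interneuron soma is roughly 10 to 15 μm across, so a 12 μm cut also includes glial processes, neuropil and slivers of adjacent cells. Each library will be enriched for Sst neurons but still a mixture.

That extra RNA would mostly just dilute your effects if it stayed constant with age. However, astrocytes and microglia change markedly by 22 months. A transcript that comes entirely from glia and triples with age will show a log2 fold change near 1.6 even if glia supply only a small share of the library. Balanced batches and blanks cannot remove this.

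Your estimates should therefore be reasonable for genes largely confined to Sst neurons, while changes in shared genes may be diluted or even reversed. Genes such as Gfap and C4b may appear induced without changing in the neurons at all. Capture adjacent Sst-negative tissue from each mouse to flag these, label the table as Sst-enriched, and confirm key hits by quantitative in situ hybridization.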